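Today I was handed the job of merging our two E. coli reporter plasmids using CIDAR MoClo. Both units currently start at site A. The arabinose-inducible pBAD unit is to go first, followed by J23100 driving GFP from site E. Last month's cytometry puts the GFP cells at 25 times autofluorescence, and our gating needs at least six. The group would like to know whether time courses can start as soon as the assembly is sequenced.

My first thought is that identical parts should behave identically, but J23100 is so short that the scar sits in the upstream DNA that polymerase contacts. Going from A to E costs it roughly twelvefold. Using 1 + (B - 1)/f, I get 1 + 24/12, or three times autofluorescence. That fails our gate, so I won't schedule anything yet.

Could I swap the units? That keeps GFP behind A, but pBAD is also sensitive to scars, and I can't infer its preferences from J23100. I'll measure a reporter for each promoter behind both junctions. If the swap performs adequately, I'm finished.

If it doesn't, I need insulation. I'm tempted to design one bland spacer, but polymerase would contact that too, and I can't predict the result. I'll have to screen.

I'll build the library in the worst context, presumably E, and take the old GFP plasmid as my target. Two 5'-phosphorylated primers, each extended by 18 degenerate bases, will put 36 random bases between scar and promoter by inverse PCR. DpnI digestion and blunt ligation come next. Shorter spacers seem less consistent, though the evidence is thin.

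Then I'll run about two 96-well plates of clones through the cytometer and compare geometric means with the reference. I want the closest match, which may not be the brightest clone. If I also insulate pBAD, I must read it with and without arabinose, with AraC present. I'll retest and sequence the matches, and if there are none, I'll change the promoter or ribosome binding site.

The chosen spacer stays with its promoter as a single part, and any second copy gets a different spacer to limit recombination. Finally, I'll reorder the units to see that levels and induction hold, and measure the finished plasmid, since polymerase can reach past the spacer.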